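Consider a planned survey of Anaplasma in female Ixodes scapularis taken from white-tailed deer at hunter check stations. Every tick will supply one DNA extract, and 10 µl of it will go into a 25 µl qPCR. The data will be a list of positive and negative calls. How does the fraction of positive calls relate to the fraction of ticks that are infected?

A positive requires both target and a working reaction. If a fraction p holds detectable target and a fraction b of those extracts blocks amplification, we observe p(1 − b). The calls alone cannot separate the two. Blocking occurs with female Ixodes ricinus from pets, though results vary among labs, so test for it here. Adding target guarantees its presence, leaving failure to reveal blocking. Therefore spike about 20 negatives and run 10 and 2 µl beside a spike-only control. If none is inhibited, use the observed fraction and keep spot-checking. If 2 µl clears failures, retest every negative at that volume and recount.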